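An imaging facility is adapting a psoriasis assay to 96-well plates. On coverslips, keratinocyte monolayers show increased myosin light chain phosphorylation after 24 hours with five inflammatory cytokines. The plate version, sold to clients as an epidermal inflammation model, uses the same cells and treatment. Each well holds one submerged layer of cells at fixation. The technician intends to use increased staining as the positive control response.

Question 1. When would the coverslip result be a poor guide?

It would mislead for stratified epidermis, where these cytokines can reduce myosin phosphorylation within a day.

Question 2. Does that concern apply to these plates?

It does not. Each well contains one submerged layer, so both formats are monolayers and the technician should expect the increase.

Question 3. How should the technician proceed?

The technician should include stimulated and unstimulated wells on every plate, subtract background, and divide their mean intensities. A stimulated/unstimulated ratio reproducibly above one is the appropriate positive response.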